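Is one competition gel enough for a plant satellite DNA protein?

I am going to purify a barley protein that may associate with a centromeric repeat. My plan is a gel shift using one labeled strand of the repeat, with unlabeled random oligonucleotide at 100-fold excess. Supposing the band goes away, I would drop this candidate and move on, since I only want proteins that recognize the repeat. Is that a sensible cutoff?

Best answer: It could cost you a good candidate. The precedent comes from a viral telomere-binding protein, human herpesvirus 6B U94, studied in vitro. It would fail your cutoff, but direct measurement under different conditions finds no detectable binding to a scrambled strand and a roughly 100-fold preference for one repeat strand over the other. Nobody knows why the assays disagree. That does not establish selectivity for a barley protein, but it is a good reason to check.

Order both strands of your repeat, anneal some into duplex, and get a scrambled counterpart of each with the same length and base composition. Hold labeled DNA well below the expected dissociation constant and titrate protein against each DNA in one buffer. Careful gel titrations will serve, as will surface plasmon resonance. With protein in excess, fit fraction bound = P/(Kd + P), where P is protein concentration, and compare the apparent Kd values.

Keep the candidate if either strand or the duplex binds clearly more tightly than its scramble, and make no cut until you have compared them.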